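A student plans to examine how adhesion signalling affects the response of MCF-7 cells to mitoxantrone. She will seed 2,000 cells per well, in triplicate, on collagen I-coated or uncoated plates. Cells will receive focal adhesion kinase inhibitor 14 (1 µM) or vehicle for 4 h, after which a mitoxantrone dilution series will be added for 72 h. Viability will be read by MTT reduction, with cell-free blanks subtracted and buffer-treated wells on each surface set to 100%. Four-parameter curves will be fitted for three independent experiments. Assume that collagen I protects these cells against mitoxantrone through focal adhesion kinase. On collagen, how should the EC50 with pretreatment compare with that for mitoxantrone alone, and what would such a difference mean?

If collagen I protects through focal adhesion kinase, inhibiting the kinase should remove some of that protection, so less mitoxantrone should be needed for a half-maximal effect.

One concern is that the inhibitor kills cells itself, and that this is mistaken for sensitization. At 1 µM, however, little toxicity is expected, since marked detachment and death generally require several micromolar or more. Moreover, an independent loss of, say, 10% of cells multiplies the whole curve by 0.9. This lowers the upper plateau without moving the midpoint of a four-parameter fit, provided the top is left free. A misleading shift would require substantial toxicity or a top forced to 100%, and the lowest mitoxantrone doses would reveal such a loss.

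Optical interference is another possibility, because mitoxantrone is blue and absorbs near the formazan wavelength. Its contribution should be small at the submicromolar concentrations likely to define the midpoint, and it is the same in both arms. It is therefore unlikely to create a difference between them.

On collagen, the EC50 should be lower with pretreatment than with mitoxantrone alone, moving towards the uncoated value, although the reversal may be partial at 1 µM. The ratio of the EC50 without inhibitor to that with inhibitor gives the fold sensitization and indicates that kinase signalling supports resistance. A larger shift on collagen than on uncoated plastic would tie this to collagen-mediated protection. Some shift on plastic is also reasonable, because cells there adhere through serum proteins and their own matrix.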